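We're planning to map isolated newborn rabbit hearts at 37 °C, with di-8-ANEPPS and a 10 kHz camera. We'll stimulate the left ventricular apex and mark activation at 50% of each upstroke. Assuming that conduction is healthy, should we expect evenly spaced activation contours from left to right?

Possibly not, because each pixel can contain more than one structure, and things too close to resolve are read as one. In cell imaging, a protein on one membrane pit can seem to belong to the pit next door for this reason.

Your unresolved pair would be the right wall and the septum beneath it. If the septum fires later, it could stretch the upstroke and bunch your contours in perfectly healthy muscle.

I can't promise that in rabbits. In left-paced mouse hearts, however, right ventricular upstrokes often gain a slow second phase, probably septal, which shifts 50% times about 2 ms later. Look for that shape wherever contours crowd, and redraw the map from derivative peaks. In mice this only halves the bias, so test any leftover lag with unipolar electrograms.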